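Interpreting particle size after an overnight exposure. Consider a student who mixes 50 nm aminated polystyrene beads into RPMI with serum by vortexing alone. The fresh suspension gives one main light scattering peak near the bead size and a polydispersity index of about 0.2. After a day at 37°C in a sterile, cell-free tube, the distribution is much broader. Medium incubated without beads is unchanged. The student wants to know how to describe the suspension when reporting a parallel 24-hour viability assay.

Report that the beads began mostly dispersed and aggregated during incubation. Preparation would be suspect if they had been sonicated, since sonication can clump aminated beads in serum-containing medium, and an unsonicated portion would then be needed for comparison. This suspension was simply vortexed and started out well dispersed, so the straightforward reading holds. The student should give both size measurements, continue making suspensions just before dosing, and state that the cells probably encountered a mixture of single beads and clusters later in the exposure.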